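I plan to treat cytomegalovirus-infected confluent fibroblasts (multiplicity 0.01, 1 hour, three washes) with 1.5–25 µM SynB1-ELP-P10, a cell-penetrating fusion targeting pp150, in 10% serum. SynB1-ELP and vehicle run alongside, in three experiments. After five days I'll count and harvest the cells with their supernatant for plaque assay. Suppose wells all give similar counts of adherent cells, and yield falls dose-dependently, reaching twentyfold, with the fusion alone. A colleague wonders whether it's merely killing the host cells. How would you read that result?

Your colleague's worry is reasonable, since cationic penetrating peptides can damage membranes. But explaining a twentyfold drop through general killing would require losing most of the producing cells. Adherent counts work as a toxicity measure when dead cells detach, and fibroblasts do, so five days of such killing would be obvious. Confluent cells could hide a growth-arresting or metabolic effect, but the inactive SynB1-ELP control makes general carrier toxicity unlikely too.

Plaque assays also assume that the sample contains nothing that keeps inhibiting infection. Your harvest will contain some fusion protein, and elastin-like polypeptides can aggregate on warming. However, serial dilution and removal of the inoculum should leave little behind, and the carrier control shares the aggregating domain. Plaque counts that scale with dilution would confirm this from plates you already have.

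I would read the result as real, P10-dependent inhibition of infectious virus production, reaching about twentyfold, which general host-cell killing does not explain. It doesn't yet establish that pp150 is the target or which stage is affected, and total counts would miss selective loss of the few infected cells. Those are follow-up questions about how the antiviral effect works.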